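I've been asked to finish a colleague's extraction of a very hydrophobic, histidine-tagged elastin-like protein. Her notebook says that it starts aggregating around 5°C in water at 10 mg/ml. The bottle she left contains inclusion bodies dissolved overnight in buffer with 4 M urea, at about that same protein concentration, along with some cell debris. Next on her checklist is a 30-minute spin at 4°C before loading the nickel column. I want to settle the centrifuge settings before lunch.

Long cold spins cost product when the protein is starting to aggregate at the rotor temperature, as this one would be in water. This bottle contains 4 M urea, though, which should put the transition far above 4°C. The dissolved protein should stay in the supernatant, so I have no reason to trim the run. I'll spin for the full 30 minutes to keep debris off the column, save a little of each fraction for the routine gel, and load the supernatant onto resin equilibrated in the same urea buffer.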